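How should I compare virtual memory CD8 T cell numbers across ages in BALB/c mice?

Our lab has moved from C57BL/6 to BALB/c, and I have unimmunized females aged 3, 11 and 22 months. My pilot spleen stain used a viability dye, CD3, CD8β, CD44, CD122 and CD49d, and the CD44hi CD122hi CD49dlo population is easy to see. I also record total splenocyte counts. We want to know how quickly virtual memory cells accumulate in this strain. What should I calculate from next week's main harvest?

Best answer: Add a Ly49 stain before you harvest. In C57BL/6 spleen, your gate contains a substantial population of Ly49+ regulatory CD8 T cells (Tregs). They peak at about 10 to 12 months and later decline, while Ly49− virtual memory cells keep accumulating. If BALB/c behaves similarly, you would overstate the gain up to your middle group and understate it afterward. Normalizing to young mice cannot remove an error that changes with age.

1. Give anti-Ly49C/F/I/H, clone 14B11, its own channel. For stricter exclusion, add antibodies to Ly49A and Ly49G2 that recognize your strain's alleles.
2. Select live, single CD3+ CD8β+ lymphocytes, followed by CD44hi cells and then CD122hi CD49dlo cells.
3. Divide that last gate into Ly49− and Ly49+ fractions, using naive CD8 cells as the negative reference and NK cells as the positive one.
4. Record f, the Ly49+ share of the gate, for every mouse. Virtual memory frequency is the original gate frequency × (1 − f).
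5. Multiply each fraction's frequency among CD8 cells by that spleen's CD8 count. Report both fractions at all three ages, and collect them separately if you sort.
6. Fix an aliquot and stain for Helios, which should be concentrated in the Ly49+ cells. Foxp3 will not identify these Tregs.

Allow extra animals at 22 months, since mice that old vary widely. Call the positive fraction "Treg-enriched," because it includes Helios− cells of uncertain identity that can make cytokines.

Findings differ among labs, and Ly49 receptors differ among strains, so test this first. Stain a BALB/c spleen beside an age-matched C57BL/6 spleen and see whether Ly49 picks out the Helios-rich cells in both. If it fails in BALB/c, or you only have the pilot panel, limit your conclusions to the combined population.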